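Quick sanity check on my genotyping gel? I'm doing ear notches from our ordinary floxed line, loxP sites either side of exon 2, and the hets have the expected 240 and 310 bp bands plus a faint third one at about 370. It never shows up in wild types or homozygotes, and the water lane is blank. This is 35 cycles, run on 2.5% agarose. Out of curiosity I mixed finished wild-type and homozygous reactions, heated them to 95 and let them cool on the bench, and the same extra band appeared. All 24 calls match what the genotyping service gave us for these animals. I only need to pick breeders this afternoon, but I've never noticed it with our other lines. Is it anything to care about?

No, go ahead and pick your breeders. The extra band is a heteroduplex: one wild-type strand pairs with one floxed strand, and the unmatched 70 bases loop out and slow it in the gel. It needs both products, which is why only hets show it, and your mixing experiment is the classic confirmation. Your other lines probably form them too, but they can run with the main bands, depending on the loop's size and position.

- Score from the 240 and 310 bp bands as usual.
- For a tidier gel, try 28 to 30 cycles, since heteroduplexes build up as the reaction plateaus.
- Add a note to the protocol so nobody mistakes it for a third allele.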